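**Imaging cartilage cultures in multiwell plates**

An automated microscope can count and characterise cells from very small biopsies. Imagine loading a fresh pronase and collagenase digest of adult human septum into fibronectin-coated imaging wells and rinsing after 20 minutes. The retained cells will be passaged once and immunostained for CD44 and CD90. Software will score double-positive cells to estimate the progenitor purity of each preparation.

The plate layout must include unsorted cells and rinsed-off cells from the same biopsy. Without them, a high score looks like purification, although most cells in all three populations carry these markers by first passage. Stain a sample of fresh digest as the baseline, and hold exposure and thresholds constant.

Also image the wells before and after rinsing, with BSA-coated wells to reveal background sticking. Expect fibronectin to retain close to half the cells. Outcomes are not uniform between laboratories, so confirm this on your own plates and follow growth and matrix production in each population. Over the short term, retained cells grow no detectably faster than unsorted ones.

Why does such a broad catch look so pure? Culture itself raises CD44 and CD90, whichever instrument reads them. The breadth of the catch is less well understood, but the likeliest explanation is that ordinary chondrocytes grip fibronectin too.

Drop the purity score, and work with the unsorted digest unless the retained cells prove functionally better.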